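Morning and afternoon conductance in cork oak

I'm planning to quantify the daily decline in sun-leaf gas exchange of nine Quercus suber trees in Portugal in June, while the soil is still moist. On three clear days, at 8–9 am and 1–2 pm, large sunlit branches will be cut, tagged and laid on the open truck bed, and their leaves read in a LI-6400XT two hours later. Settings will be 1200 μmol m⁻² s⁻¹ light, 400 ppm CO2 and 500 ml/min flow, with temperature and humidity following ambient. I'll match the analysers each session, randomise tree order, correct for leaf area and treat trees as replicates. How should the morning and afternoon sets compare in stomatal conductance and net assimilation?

On intact cork oaks in June, conductance would be expected to fall from morning to early afternoon as the air becomes hotter and drier, with a smaller proportional fall in assimilation. The leaves entering this cuvette, however, will have spent two hours without a water supply.

A sunlit leaf transpiring at roughly 2 mmol m⁻² s⁻¹ loses about 130 g of water per square metre per hour, comparable to its entire water content. Losing only a modest fraction of that content closes the stomata. The wood of a large branch provides some buffer, but it also supplies a large leaf area, so substantial closure is likely within tens of minutes. Moist soil is no help after cutting, and restoring light in the cuvette will not restore turgor.

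An identical delay might seem to cancel out, but the two sets experience different conditions. Morning branches start better hydrated and wait in milder air, whereas afternoon branches start at a lower water potential and lie on a hot truck bed near peak evaporative demand. Unequal drying could exaggerate the decline, while near-complete closure in both sets would erase it. The readings also take place at 10–11 am and 3–4 pm, so the ambient cuvette conditions belong to different hours from those intended. Analyser matching and randomisation correct none of this.

Both sets will most likely show very low conductance and assimilation near zero, with the afternoon set perhaps slightly lower or showing net respiration. That difference would not quantify the trees' daily decline. Attached sun leaves should instead be measured within the two intended windows. If cutting is unavoidable, each branch should be read within a few minutes, after checking against attached leaves at both times of day. Long branches recut under water are an alternative, but rehydration can remove part of the afternoon depression being studied.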